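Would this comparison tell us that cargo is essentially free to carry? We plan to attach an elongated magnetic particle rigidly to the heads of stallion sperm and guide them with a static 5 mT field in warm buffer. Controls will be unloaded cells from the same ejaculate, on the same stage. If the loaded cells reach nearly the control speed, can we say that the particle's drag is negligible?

Your attachment does two things at once: it adds a burden and it limits rotation. A beating tail can respond to either, so an unchanged speed may conceal opposing effects.

The particle could slow the cell while its alignment with the field wins some speed back. You would then underestimate the cargo's cost, and be surprised when the carriers lagged without guidance.

There is reason to suspect this from bull sperm in magnetic caps. Loading roughly halves their distance per beat, and a static 5–10 mT field restores much of it, giving about 1.6 times the speed at the same frequency. Restraint of yaw probably reshapes the wave. Whether stallion cells with particles do likewise needs testing.

Add a loaded, field-off condition, ideally following the same cells through the switch, and check that loose particles don't drift. Film at roughly 500 frames per second, and compare both frequency and distance per beat with the controls. Call the cost negligible only if loaded cells also match them with the field off.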